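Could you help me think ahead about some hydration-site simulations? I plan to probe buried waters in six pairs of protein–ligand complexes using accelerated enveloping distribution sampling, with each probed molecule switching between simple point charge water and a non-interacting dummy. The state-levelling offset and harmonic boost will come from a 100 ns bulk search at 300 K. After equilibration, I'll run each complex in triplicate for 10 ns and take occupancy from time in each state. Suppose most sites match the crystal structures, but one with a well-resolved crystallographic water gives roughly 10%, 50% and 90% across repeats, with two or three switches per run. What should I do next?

Let's imagine we report the wrong occupancy even though the bulk search and the other sites looked fine. Could the boost and hybrid state have skewed our reference? They do alter sampling, and we should reweight to recover end-state free energies. But a reference error is shared by all three repeats, so it cannot create this scatter. Going from 10% to 90% spans roughly 11 kJ/mol, and a common bias approaching that size would probably spoil the other sites too.

What the bulk search cannot see is how slowly this pocket responds. A side chain or neighbouring water may rearrange around the dummy and trap that state. With two or three switches, each run contains only a few dwell periods, so 10%, 50% and 90% are just what we might get by chance. This is much the likeliest explanation, and averaging to 50% would tell us little.

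So we treat this site as unconverged, with no evidence yet against the crystallographic water. We extend its runs to roughly 100 ns each, starting from both water and dummy states, and look for dozens of switches and agreement between repeats. We also check what moves at each switch, including whether another water replaces the dummy. If switching stays rare, we retune the boost for this pocket and reweight, correcting for any change in offset, or use thermodynamic integration with a restrained water and the matching standard-state correction. Only then do we compare with the crystal.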